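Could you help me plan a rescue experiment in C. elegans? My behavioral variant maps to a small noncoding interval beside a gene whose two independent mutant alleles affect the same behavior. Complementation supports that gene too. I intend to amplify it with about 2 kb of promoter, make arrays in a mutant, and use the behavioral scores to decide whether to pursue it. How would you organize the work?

A short fragment is the normal first attempt, but its failure cannot exclude your gene. For exp-1 social behavior, two fosmids totaling 70 kb rescue where either alone is ineffective. Your locus may differ, so keep your fragment if it works.

Otherwise, test one fosmid containing the untagged gene and interval beside a wider overlapping pair. Match gene dose, total DNA and marker, scoring at least three independent lines each. If the single clone rescues, use it. If only the pair does, confirm that disrupting your gene abolishes rescue. If neither does, let your alleles and complementation decide.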